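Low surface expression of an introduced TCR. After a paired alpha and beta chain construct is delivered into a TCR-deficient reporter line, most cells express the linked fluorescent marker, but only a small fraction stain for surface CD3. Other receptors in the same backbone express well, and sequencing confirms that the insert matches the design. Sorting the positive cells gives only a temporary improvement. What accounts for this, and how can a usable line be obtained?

The likeliest explanation is that this particular alpha and beta pair folds or assembles inefficiently. Variable domains strongly influence surface expression, whereas the marker only reports translation. Sorting then captures cells temporarily at the top of a low distribution, and they drift back.

I would address the possibilities in this order:

1. For weak assembly, recloning with mouse constant regions and an additional interchain disulfide is the best single fix. Codon optimization and stabilizing hydrophobic substitutions in the alpha transmembrane region can go into the same construct.

2. CD3 supply may be adequate for good receptors but limiting for this one. Introduce all four CD3 chains under a separate marker, particularly if the host is a mouse hybridoma.

3. The design itself may be wrong, since sequencing only confirms what was ordered. Check the leaders, conserved cysteines and junctions against IMGT and the original reads. Look for a second productive alpha or a doublet, and test the alternative pairing.

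4. Silencing or outgrowth of low expressers is plausible only if the marker also fades after sorting. In that case, use an EF1 alpha promoter and maintain drug selection.

The quickest check is to plot CD3 against the marker beside a good receptor. CD3 appearing only in the brightest cells suggests inefficient assembly that more expression can overcome. Pairing each chain with a partner from a good receptor can then help locate the problem.

After rebuilding, transduce at a higher dose, sort single cells with high marker and CD3, and keep clones that remain stable for three to four weeks. Freeze them early, and confirm responses to anti-CD3 and, if known, cognate peptide. With mouse constants, stain for CD3 or mouse TCR beta, because antibodies to human constant regions will no longer bind.

If expression remains low, try another host line or assay a few days after sorting. Modest surface TCR often gives a usable response, although a negative result would be inconclusive.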